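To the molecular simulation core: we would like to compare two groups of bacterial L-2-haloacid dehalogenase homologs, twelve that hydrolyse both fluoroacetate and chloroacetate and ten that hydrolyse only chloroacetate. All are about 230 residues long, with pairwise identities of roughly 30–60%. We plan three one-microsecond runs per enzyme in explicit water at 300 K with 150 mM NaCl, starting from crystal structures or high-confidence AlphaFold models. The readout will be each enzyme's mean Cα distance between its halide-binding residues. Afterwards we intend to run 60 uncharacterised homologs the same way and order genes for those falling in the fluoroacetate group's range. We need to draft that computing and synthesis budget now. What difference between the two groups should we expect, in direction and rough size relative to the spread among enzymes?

There is a chemical reason to expect a direction. Fluoride is smaller than chloride, with typical ionic radii of about 1.3 and 1.8 Å, and breaking the carbon-fluorine bond demands close stabilisation of the departing ion. Enzymes that defluorinate may therefore have tighter halide pockets, on a scale of roughly half an ångström in contact distance.

Whether that reaches the proposed readout is more doubtful. The halide touches side chains, which can move that far with little Cα displacement. Catalysis may also depend on occasionally visited compact conformations with substrate bound, and these contribute little to a trajectory mean. Electrostatics and nucleophile positioning offer further ways to gain or lose activity without changing backbone spacing.

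The conserved fold could keep background variation low enough to reveal a small shift. At 30–60% identity, however, homologs typically differ by around 1 Å or more across the backbone, and even conserved sites can differ by several tenths for reasons unrelated to fluoride. Starting models and slow cap motions may add noise, but longer runs would not remove real differences among enzymes. Shared ancestry could sharpen the separation, although nothing stated shows that the groups form separate clades.

Screening also demands much more than a difference in means. With twelve and ten enzymes, a shift of about 0.9 standard deviations would reach nominal significance, yet the range of the twelve would still be likely to include most chloroacetate-only enzymes.

The best forecast is that the fluoroacetate group will average slightly shorter, by a few tenths of an ångström at most and by no more than about one between-enzyme standard deviation, with broadly overlapping ranges and possibly no resolvable difference. Confidence is fairly high in the overlap and only modest in the direction. Budget the initial 66 microseconds now, and make the further 180 microseconds and distance-based gene orders conditional on the metric correctly classifying known enzymes held out from setting the cutoff.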